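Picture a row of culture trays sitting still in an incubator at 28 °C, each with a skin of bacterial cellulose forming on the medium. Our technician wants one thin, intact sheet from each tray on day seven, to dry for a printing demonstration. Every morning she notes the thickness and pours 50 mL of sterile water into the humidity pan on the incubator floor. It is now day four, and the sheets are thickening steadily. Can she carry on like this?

Yes, she can. Ask yourselves where the daily liquid goes. When medium is poured onto a floating pellicle, even a millimetre a day can put it under, and you end up with separate sheets. That is when you start the culture with mesh of about 1 mm aperture fixed at the surface, so the cellulose anchors itself. Her water goes into the humidity pan and is never poured over a pellicle. These are ordinary unfed cultures, which suit thin, dense sheets. She should leave them floating, harvest on day seven, and wash and dry them normally.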